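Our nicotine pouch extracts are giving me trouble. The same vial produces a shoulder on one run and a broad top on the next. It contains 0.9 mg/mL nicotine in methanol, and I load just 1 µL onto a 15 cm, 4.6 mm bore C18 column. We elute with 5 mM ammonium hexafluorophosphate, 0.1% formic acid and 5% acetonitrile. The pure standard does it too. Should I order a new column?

Hold off on the order. The likelier culprit is methanolic sample meeting too little hexafluorophosphate, the counterion that retains nicotine. That combination can give shifting peak shapes even when you inject under 0.1% of the void volume. Today, try six 0.5 µL injections from that vial and overlay them. For a lasting fix, bring the aqueous salt to 20 mM and make up extracts and standards in the eluent. The exact salt level needed is uncertain, so repeat the overlay with your strongest extract and confirm that the shoulders stay away.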